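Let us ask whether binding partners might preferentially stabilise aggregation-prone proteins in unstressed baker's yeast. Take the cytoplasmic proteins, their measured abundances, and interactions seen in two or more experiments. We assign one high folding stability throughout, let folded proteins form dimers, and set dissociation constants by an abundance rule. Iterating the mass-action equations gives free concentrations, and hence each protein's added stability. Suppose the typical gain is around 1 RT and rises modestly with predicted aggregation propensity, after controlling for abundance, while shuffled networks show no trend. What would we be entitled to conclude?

I start with what the calculation measures. If only folded protein binds, the gain is RT times the logarithm of total folded protein over free folded protein. A gain of 1 RT therefore means roughly two-thirds bound and a 2.7-fold smaller unfolded pool.

Could assigning one high stability exaggerate the supply of folded partners? A protein stable by only 3 RT is already 95% folded, so realistic variation barely changes that supply. Many partners would have to be substantially unfolded to shift the result, which is unlikely for most cytoplasmic proteins in unstressed yeast, although disordered ones are exceptions.

I also wonder what the interaction experiments contribute. Tags can expose sticky surfaces, lysis mixes compartments, and beads retain hydrophobic proteins, so aggregation-prone proteins could collect spurious partners. Requiring two observations removes much of this, though not reproducible stickiness. Shuffles that preserve each protein's partner count would show that extra partners alone cannot explain the trend, so I would use that kind.

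The abundance rule matters more for the magnitude. Tenfold weaker affinities would shrink the gain considerably, so 1 RT is only a rough estimate. However, the rule contains no aggregation information, and the abundance control and shuffles argue against its manufacturing the trend.

I would conclude that, within this model, the observed network gives modest stabilisation that preferentially reaches proteins predicted to aggregate, beyond what abundance or random wiring explains. That supports the hypothesis, without establishing that binding prevents aggregation in cells or evolved to do so.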